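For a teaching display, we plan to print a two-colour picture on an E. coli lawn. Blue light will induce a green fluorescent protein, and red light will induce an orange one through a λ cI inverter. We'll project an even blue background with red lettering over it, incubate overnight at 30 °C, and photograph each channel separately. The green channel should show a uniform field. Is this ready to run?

I'd do a pilot plate first. Your projected pattern sets the level of an invisible regulator as well as that of a visible product. Wherever a signal works by removing a repressor, the unlit cells hold the most repressor, and any side effects it has will trace the same pattern.

On your lawn, cI will be high around the letters and low inside them. The green background may therefore come out dimmer than intended, with the lettering showing as a brighter ghost. You could easily blame the camera filters and waste days changing them.

A cI inverter can hold down a second circuit even though no cI target was built into it. This happens where the inverter's output is off, whereas the cost of making orange protein would dim the green where it is on. The mechanism isn't known, nor is the size of the effect on a lawn.

Sketch a map of expected cI, then expose two patches to identical blue light, with red on only one. Put the same pair of patches on a lawn whose red sensor has no inverter. If green differs only in the original strain, suspect the inverter and print with the inverter-free one. You'll need a negative of the red mask, since the response is reversed, and should allow for fainter orange.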